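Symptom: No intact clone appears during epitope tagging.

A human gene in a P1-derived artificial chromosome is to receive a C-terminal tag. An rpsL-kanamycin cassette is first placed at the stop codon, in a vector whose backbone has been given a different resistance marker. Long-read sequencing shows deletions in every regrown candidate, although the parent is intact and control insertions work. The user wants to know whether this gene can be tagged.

Calling the gene untaggable would overlook the cassette's direction. Even a temporary cassette with its own promoter can determine whether the intermediate survives intact in E. coli. In human transthyretin BACs, it should face against the gene. That precedent is narrow and unexplained, so test both directions here.

Keep the homology arms, interchange the primers' cassette-binding segments, and run the old and new designs side by side. Retransform junction-positive clones, regrow them, and sequence again. Continue with whichever stays intact and streptomycin-sensitive, adding the tag in the gene's reading frame.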